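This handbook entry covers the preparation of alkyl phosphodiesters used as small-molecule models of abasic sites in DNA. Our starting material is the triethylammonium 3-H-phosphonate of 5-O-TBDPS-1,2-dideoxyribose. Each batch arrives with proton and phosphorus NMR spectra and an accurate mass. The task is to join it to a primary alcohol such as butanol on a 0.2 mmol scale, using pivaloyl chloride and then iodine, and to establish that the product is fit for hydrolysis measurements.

1. Choose dry pyridine for the coupling and aqueous pyridine for the oxidation. It promotes condensation within minutes and takes up the acid formed. Hindered 2,6-lutidine is reserved for reactive sugars bearing an anomeric H-phosphonate, which pyridine can convert into N-glycosyl pyridinium salts. In this building block, C-1 is a plain methylene and the phosphorus is on O-3. With no anomeric centre, the ordinary method applies.

2. Evaporate the salt from anhydrous pyridine twice, then dissolve it in 2 mL under argon. Traces of water would waste acid chloride and hydrolyse the activated intermediate.

3. Add 0.3 mmol of the dry alcohol before the activator, because activation without an alcohol present invites side reactions at phosphorus.

4. Introduce 0.5 mmol of pivaloyl chloride dropwise and stir at room temperature. This generates the mixed anhydride that the alcohol attacks.

5. Test by TLC after ten minutes and proceed when the polar starting spot has gone. An overnight reaction offers no benefit and exposes the diester to excess acylating agent.

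6. Add 0.3 mmol of iodine in 2 mL of 98:2 pyridine/water and leave for twenty minutes. Water is required here because it supplies the new oxygen on phosphorus.

7. Add aqueous thiosulfate until the brown colour disappears, then partition between chloroform and triethylammonium bicarbonate buffer. This removes the oxidant and keeps the product as an organic-soluble salt.

8. Elute from silica with increasing methanol in chloroform containing 1% triethylamine. The amine offsets the acidity of the silica and maintains the counterion.

9. Record ³¹P and proton spectra before releasing the sample. A single phosphorus signal near zero without the large P–H splitting shows complete oxidation, and the proton integrals should show one alkyl chain per ring.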